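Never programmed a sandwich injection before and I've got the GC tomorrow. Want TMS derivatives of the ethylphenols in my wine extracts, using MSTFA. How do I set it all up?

Start with 1 µL of extract and 1 µL of MSTFA, reacting in a splitless inlet. The extract must be dry and free of alcohol, since both water and ethanol consume reagent. Extracting into pentane or hexane limits ethanol carryover. Dry over sodium sulfate and add an internal standard, ideally deuterated 4-ethylphenol, to the wine beforehand.

In the autosampler settings, choose the two-layer or sandwich mode with a 10 µL syringe. Draw MSTFA first, then 0.2 µL of air, then sample, which keeps extract out of the reagent vial. Check the reagent position and rehearse with solvent. Wash with dry ethyl acetate and hexane, since MSTFA residues make plungers stick.

Use a deactivated 4 mm liner with wool, a pressure pulse of about 25 psi to contain the vapor, and one minute splitless. On a 5% phenyl column, hold 50 °C for two minutes, then ramp at 10 °C/min to 280 °C. Avoid wax columns, and set the solvent delay past the reagent.

MSTFA boils near 130 °C and may leave a hot liner before reacting. Cooler isn't better on every system, and your phenols may need more heat, so compare replicate standards at inlet temperatures of 100, 150, 200 and 250 °C. Choose on raw derivative areas and precision, since internal standard ratios hide losses.

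Run a reagent blank, then a standard in full scan. Look for m/z 179 and 194 for derivatized 4-ethylphenol, and 194, 209 and 224 for 4-ethylguaiacol. Leftover free phenols mean you should try fresh MSTFA, then, if your inlet is programmable, a slow ramp from 60 to 250 °C with two minutes splitless. Check blanks for carryover if you run cool.

If the programming won't cooperate or conversion stays poor, heat 50 µL each of extract and MSTFA at 60 °C for 30 minutes and inject normally.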